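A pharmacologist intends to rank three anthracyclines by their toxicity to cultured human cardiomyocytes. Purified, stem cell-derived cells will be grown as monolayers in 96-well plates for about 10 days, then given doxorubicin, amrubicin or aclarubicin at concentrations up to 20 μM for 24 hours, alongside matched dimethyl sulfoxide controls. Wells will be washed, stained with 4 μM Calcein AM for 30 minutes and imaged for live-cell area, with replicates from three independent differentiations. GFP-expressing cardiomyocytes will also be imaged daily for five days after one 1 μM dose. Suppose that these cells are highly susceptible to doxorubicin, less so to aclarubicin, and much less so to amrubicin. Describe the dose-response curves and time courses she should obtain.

Calcein marks cells with active esterases and intact membranes, so stained area falls as cardiomyocytes die. Anthracyclines also fluoresce, but doxorubicin's mainly orange-red emission is weak beside calcein's bright green signal, and washing removes free drug, so the ranking should be unaffected.

At 24 hours, doxorubicin should give a descending sigmoid curve with the lowest half-maximal concentration, roughly in the low micromolar range. Aclarubicin's curve should lie further right, while amrubicin's should stay near control, perhaps without reaching 50% loss at 20 μM. After 1 μM, GFP-positive area should decline progressively over five days with doxorubicin, more slowly with aclarubicin, and barely with amrubicin. Both assays should rank toxicity as doxorubicin > aclarubicin > amrubicin.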